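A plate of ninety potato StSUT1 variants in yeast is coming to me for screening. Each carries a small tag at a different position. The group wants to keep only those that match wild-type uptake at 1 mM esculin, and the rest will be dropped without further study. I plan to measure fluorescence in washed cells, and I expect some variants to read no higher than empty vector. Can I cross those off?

A background reading does not always mean a dead transporter. I remember that potato StSUT4, a low-affinity type, can be invisible in yeast at 1 mM esculin yet show clear uptake at 8 mM. Labs disagree on that result, so anyone asking whether such a protein works should check both concentrations once, at pH 5, with empty vector and sucrose competition. I suppose a tag might likewise leave one of my variants weak but working.

Would that change my list? The requirement is wild-type uptake at 1 mM. A weak variant misses it just as an inactive one does, and nobody needs to know which is which. Finding uptake at 8 mM would rescue none of them, so the standard assay is the right one.

I will grow the variants alongside wild-type StSUT1 and empty vector, putting both controls on every replicate plate. I will dissolve esculin at 1 mM in 25 mM phosphate buffer at pH 3, which suits SUT1. Each cell pellet gets 200 µL, followed by 60 minutes of shaking at 30 °C. Then I will collect the cells at 1,300 × g for five minutes, wash them twice in 200 µL of phosphate buffer, and resuspend them for reading, with excitation at 367 nm and emission at 454 nm.

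Dividing by OD600 will stop dense cultures from passing as good transporters. I will subtract the empty-vector value and express each variant as a fraction of wild type corrected in the same way. Wild type must stand well clear of background, or that plate gets repeated after troubleshooting.

I will keep the variants that match wild type within replicate scatter. Those at background get crossed off, recorded as failing the uptake requirement at 1 mM.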